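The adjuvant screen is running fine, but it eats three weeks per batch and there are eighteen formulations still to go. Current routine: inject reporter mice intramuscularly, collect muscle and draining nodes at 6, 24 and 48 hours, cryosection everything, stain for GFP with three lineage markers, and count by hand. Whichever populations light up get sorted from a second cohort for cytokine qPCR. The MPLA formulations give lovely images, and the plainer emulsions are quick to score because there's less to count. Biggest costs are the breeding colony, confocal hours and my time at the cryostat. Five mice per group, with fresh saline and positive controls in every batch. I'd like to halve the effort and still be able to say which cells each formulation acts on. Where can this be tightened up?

I'd replace routine histology with flow cytometry and sort from those same animals, which removes most of the cryostat work and the whole second cohort. First, though, check that the quiet emulsions really are quiet. Assuming yours is an NF-κB reporter, GFP staining can be blank in every cell type after a mild sterile stimulus, even in inflamed tissue, probably because it isn't sensitive enough. Bright MPLA images only show that strong activation is detectable, and emulsions can also act through other pathways. Sorting only what lights up could miss their targets. How much you miss depends on the line and tissue, so check it against qPCR.

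1. Run one bridging batch with saline, an MPLA formulation and a plain emulsion. Inject both legs, using one for histology and the other for flow, to see which populations digestion loses.

2. Sort by lineage regardless of GFP, and run a short qPCR panel such as Ccl2, Cxcl1, Cxcl10, Il6 and Il1b. Call a population responsive when several targets rise reproducibly over its saline control. Keep a piece of whole muscle for RNA, because myofibres won't survive sorting. If GFP-negative populations respond, the reporter can't be your filter, and earlier weak emulsions need another look.

3. Record recruitment and CD86 alongside GFP. A lipophilic dye such as DiD in the formulations adds uptake, which helps distinguish likely direct targets from bystanders. Check that labelling leaves droplet size unchanged.

4. Drop a time point. See whether omitting 48 hours would have changed any conclusions so far, particularly for the emulsion qPCR in the bridging batch. If not, keeping 6 and 24 hours saves a third of the mice.

5. Run three batches of six formulations, sharing controls and staggering harvests with saline represented each day. Keep five mice per test group, but cut the positive control to three.

6. Freeze sorted lysates for one qPCR run, and bank fixed tissue so that you section only the finalists.

If uptake, activation and qPCR identify the responders without GFP, switch to purchased wild-type mice and shrink the colony. If sorter access becomes the bottleneck, analyse everything by flow and sort only one representative of each response pattern, including those with no GFP. Any remaining images can be counted in QuPath.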